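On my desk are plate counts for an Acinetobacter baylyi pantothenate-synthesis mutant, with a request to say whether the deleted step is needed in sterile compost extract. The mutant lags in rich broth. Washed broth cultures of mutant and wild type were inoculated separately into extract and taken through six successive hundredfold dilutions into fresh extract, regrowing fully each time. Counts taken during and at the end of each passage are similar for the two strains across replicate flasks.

The usual reading takes equal growth from washed broth cultures to mean that a step is dispensable, and its weakness is that cells can coast on cofactor they already contain. That matters when an assay covers only a few doublings, even if the mutant looks deficient in broth. In such a case I would pre-grow it with limiting pantothenate and include an add-back control.

These cultures, though, regrew after six hundredfold dilutions. That is 6 × log2(100), or about 40 doublings. The original pantothenate and coenzyme A have been diluted roughly a trillionfold per cell, and no reserve could cover that. The mutant was still keeping up in the last passage, so a special preculture would add nothing.

I will do the ordinary analysis, calculating log2(final count/initial count) for each passage and comparing the strains' time courses with independent flasks as replicates. My report will say that the deleted step is dispensable in this extract under these conditions. Whether the compost provides pantothenate or something else that bypasses the block is a separate question.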